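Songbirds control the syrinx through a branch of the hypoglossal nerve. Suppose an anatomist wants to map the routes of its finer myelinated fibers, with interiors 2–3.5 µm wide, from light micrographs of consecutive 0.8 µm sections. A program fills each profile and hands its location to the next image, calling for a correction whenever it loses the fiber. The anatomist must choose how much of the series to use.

Fibers narrower than about 4 µm should be followed through every section, even for a simple route map. Their interiors cover so few pixels that irregularities and alignment errors, which tilt calculations ignore, readily defeat the handover. As spacing widens, each step becomes disproportionately likely to fail. Doubling or tripling the interval therefore adds roughly a third to a half to the total corrections. These proportions are not established across species or programs. Before omitting sections, trace a short, representative bundle at each spacing and compare total stops over equal lengths.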